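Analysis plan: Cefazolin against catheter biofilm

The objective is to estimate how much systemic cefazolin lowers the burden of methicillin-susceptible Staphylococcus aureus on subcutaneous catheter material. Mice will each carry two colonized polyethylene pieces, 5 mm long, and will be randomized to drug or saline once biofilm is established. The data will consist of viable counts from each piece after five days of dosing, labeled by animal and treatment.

All pieces will be bisected lengthwise before inoculation and implanted with the exposed lumen downward against tissue. Intact pieces lack flow and become occluded by tissue and immune cells, which can protect luminal bacteria and bias the estimated effect toward zero. Because this bias is poorly characterized, a pilot will examine both configurations.

The primary outcome will be the saline group mean minus the cefazolin group mean, calculated from each animal's average log10 CFU. Orientation and plugging at retrieval will be reported by group. Conclusions will not extend to closed devices.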